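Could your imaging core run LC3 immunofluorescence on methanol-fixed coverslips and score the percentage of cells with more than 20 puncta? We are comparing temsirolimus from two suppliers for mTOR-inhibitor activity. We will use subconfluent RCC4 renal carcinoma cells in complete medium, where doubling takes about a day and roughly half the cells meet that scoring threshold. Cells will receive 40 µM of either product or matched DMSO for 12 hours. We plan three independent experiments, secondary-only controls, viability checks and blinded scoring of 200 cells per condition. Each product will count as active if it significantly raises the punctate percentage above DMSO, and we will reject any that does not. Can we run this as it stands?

I'll start with the room for an increase. Half the control cells already score positive, so the largest possible rise is twofold. Counting 200 cells gives a sampling error of about 3.5 percentage points per condition. A rise to 75% should be visible, but a modest one could disappear in the variation among three experiments.

Would an active product necessarily produce that rise? Puncta number reflects formation multiplied by lifetime. Autophagosomes turn over in tens of minutes, so twelve hours allows many rounds of clearance. In cells with this much basal LC3 signal, mTOR inhibition could increase turnover with little change in the number crossing the threshold. A good product could therefore be rejected.

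Then I look at the dose. Temsirolimus inhibits mTORC1 at around low nanomolar concentrations, so 40 µM is thousands of times what is needed. A product with only 1% of its stated content would still supply 400 nM and should saturate that response. At tens of micromolar, I also have to allow for off-target stress or impaired lysosomal clearance, either of which could increase puncta in viable cells. A poor product could therefore pass.

Do the controls rescue this? Secondary-only staining, viability checks and blinding address background, death and scorer bias, but none ties puncta to mTOR. A lysosomal blocker would help measure flux, yet it would push the score towards its ceiling and leave the dose problem untouched. I need a direct substrate readout at concentrations where potency matters.

I would not run this as the acceptance test. I would treat the cells in complete medium with each product at roughly 0.01 to 100 nM for two hours, against matched DMSO, and blot for phospho-S6K1 Thr389 relative to total S6K1. The suppliers should be judged on those inhibition curves across the three experiments.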